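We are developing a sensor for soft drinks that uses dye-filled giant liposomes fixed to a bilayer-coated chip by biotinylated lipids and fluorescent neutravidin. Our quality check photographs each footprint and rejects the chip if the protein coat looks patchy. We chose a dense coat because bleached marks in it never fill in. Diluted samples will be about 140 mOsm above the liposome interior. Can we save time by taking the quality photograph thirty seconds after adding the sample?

A bleached mark that never fills in shows that bonds hardly move thermally, but it does not show that they stay put under load. Your sample will draw water out of the liposomes, and some will collect beneath them as blisters. These stretch the bonds and push them intact into the remaining contact. A good chip could therefore look patchy and fail your check.

Take the quality photograph before adding sample, in buffer matched to the liposome interior. If it must come afterwards, match the sample's osmolarity to within about 25 mOsm, where blisters should be rare. Adding more neutravidin is unlikely to help, since crowding makes the holes smaller and confines them to the margin without keeping them bright.

Confirm this on a spare chip with a membrane dye. Film both labels as the sample arrives, and look for new holes beneath membrane domes. Add up each footprint's neutravidin signal after subtracting background. An unchanged sum points to displaced bonds, while a drop beyond photobleaching suggests broken ones. Conservation has not been widely tested, and bonds on supported bilayers may break later, so keep filming for your full assay time.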